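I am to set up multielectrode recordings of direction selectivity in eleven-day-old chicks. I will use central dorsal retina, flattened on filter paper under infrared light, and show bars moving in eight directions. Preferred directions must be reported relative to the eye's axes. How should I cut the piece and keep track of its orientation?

Any mark I make goes into live tissue just before I ask it to behave normally. Cells respond to preparation, and the response contaminates the measurement. Merely rinsing cultured astrocytes free of serum can alter their calcium signals enough to hide a genetic difference.

My equivalent of that rinse is the blade. Chick retina is prone to spreading depression, a wave that damps responses across a piece, and practical experience says corners tend to start it. A notch could cost me the very cells I want to classify, making them seem rare.

I will therefore cut a rounded piece, 2–3 mm across, and sketch its orientation at every move. I will use only an area that has never folded, even if the piece ends up smaller.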